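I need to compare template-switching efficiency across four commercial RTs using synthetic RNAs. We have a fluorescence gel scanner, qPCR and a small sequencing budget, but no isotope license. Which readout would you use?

I'd use a 5′ fluorescently labeled primer and denaturing PAGE. Each cDNA carries one dye, so you can quantify stalled, unswitched and switched products directly.

Start with 50 nM Cy5 primer annealed to a slight excess of template, 1 µM acceptor and each enzyme's recommended conditions. Match the acceptor to the enzyme, since MMLV types prefer three terminal riboguanosines. Sample at 5, 15 and 60 minutes in triplicate, including no-acceptor controls. Hydrolyze the RNA with NaOH, neutralize and run a 10% urea gel, avoiding blue tracking dyes, which fluoresce in that channel.

Report switched product, including concatemers, divided by switched plus full-length unswitched cDNA. Keep the template's 5′ end consistent, because capping affects switching.

Use qPCR if you need efficiencies at low input, and save sequencing for junctions and end bias. If you include a group II intron RT, treat its gel value as an upper bound until sequenced, since jumps onto another starting template can mimic acceptor switching.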